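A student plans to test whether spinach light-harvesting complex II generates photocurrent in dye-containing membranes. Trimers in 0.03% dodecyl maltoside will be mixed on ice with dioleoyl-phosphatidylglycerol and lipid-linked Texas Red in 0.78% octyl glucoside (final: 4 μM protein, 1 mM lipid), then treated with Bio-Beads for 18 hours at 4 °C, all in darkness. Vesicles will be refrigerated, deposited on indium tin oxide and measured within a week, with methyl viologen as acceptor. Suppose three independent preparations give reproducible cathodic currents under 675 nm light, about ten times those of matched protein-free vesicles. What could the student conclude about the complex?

I start with the photon. At 675 nm chlorophyll a absorbs strongly and Texas Red hardly at all, so the dye is an unlikely source. Any light response from the electrode, lipid or viologen also appears in the protein-free vesicles, at only a tenth of the signal.

Next I ask whether the chlorophyll is still in the protein. Octyl glucoside can loosen LHCII, and released pigment would stay in the membrane and could generate current. But the detergent is only near its critical micelle concentration, the mixture is cold and dark, and Bio-Beads progressively remove it while phosphatidylglycerol, which stabilizes trimers, surrounds the protein. A week of refrigeration should also be tolerated. If a few percent of the pigment escaped, it would need tens of times the yield of bound pigment to dominate, while nearby complexes compete for its excitation. I think that unlikely, and absorption and fluorescence spectra would reveal substantial damage.

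Protein lost on the beads or during deposition would only lower the current. Finally, the cathodic sign fits electrons passing from the electrode through excited pigment to methyl viologen.

I would conclude that LHCII in these membranes generates photocurrent under red light. Whether Texas Red enhances it is a separate question, requiring excitation near 590 nm.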